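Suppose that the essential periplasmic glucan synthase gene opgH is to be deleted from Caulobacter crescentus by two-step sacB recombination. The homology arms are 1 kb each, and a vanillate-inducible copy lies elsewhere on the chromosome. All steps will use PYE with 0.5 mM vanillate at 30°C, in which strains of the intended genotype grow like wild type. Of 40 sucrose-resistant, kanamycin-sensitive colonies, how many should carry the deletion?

Any such prediction treats a count of surviving colonies as a count of recombination events. The two agree only if both products come through the procedure equally well. Growth rates of established strains cannot guarantee this, because transformation and selection make demands that routine culture does not.

Equal arms predict about 20 deletions. However, the deletion cells depend on artificially expressed OpgH, whose glucans protect the envelope at low osmolarity, and PYE is just such an environment. This is probably why construction can fail there. The evidence is qualitative, so no exact figure can be given, but the answer may be close to zero. A worker expecting 20 could waste weeks on larger screens.

To obtain the strain, replace PYE with M2G minimal medium, keeping 0.5 mM vanillate, from recovery after transformation through to the final patches. The inducer is still necessary, since depletion is lethal in M2G too. Allow three to five days for each set of plates, and test about 24 candidates using primers outside the homology arms.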